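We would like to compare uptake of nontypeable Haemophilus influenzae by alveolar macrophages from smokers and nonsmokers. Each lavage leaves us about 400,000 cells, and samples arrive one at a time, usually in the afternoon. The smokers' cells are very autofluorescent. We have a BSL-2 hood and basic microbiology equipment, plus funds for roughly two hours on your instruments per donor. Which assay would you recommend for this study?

I would use a gentamicin protection assay. Colony counts are unaffected by autofluorescence, need few cells and require no instrument time.

1. Seed 50,000 macrophages per well in six wells of a 96-well plate. Wash after two hours and rest overnight without antibiotics, which suits afternoon arrivals.
2. Infect three wells at MOI 100, plus one pretreated with 5 µM cytochalasin D to block uptake. Keep two uninfected for adherent cell counts and a contamination check.
3. Spin at 300 g for five minutes and incubate for one hour.
4. Wash and add 100 µg/mL gentamicin for one hour, having confirmed that this kills your strain.
5. Wash, lyse in 0.1% saponin and plate dilutions on chocolate agar. Report CFU per adherent cell, treating each donor as one replicate.

Grow each inoculum from the same batch of frozen aliquots and plate it every time, since donors will be tested weeks apart.

CFU reflect both uptake and early killing, so put the spare cells on coverslips, infect them and fix them. Differential antibody staining of inside and outside bacteria, with far-red dyes and unstained controls, would be a good use of your two hours. Flow cytometry with far-red labelled bacteria is better for measuring variation between cells, but needs an on-ice binding control for each donor.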